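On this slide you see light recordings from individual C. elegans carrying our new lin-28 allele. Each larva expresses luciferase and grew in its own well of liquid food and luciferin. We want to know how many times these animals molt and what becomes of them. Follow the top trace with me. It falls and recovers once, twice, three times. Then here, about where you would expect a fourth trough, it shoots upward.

Most people would score three molts and death by vulval bursting, but that assumes only bursting gives such a jump. A rise that takes a trough's place can also mark a molt in which the pharyngeal cuticle stays stuck, and that worm may still be alive. So stop the run, retrieve the worms behind these traces, and examine head and vulva under Nomarski optics. Old cuticle attached through the mouth plug means failed shedding, while tissue outside the vulva means bursting. Don't borrow worms from an agar plate, because the defect may appear only in liquid.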